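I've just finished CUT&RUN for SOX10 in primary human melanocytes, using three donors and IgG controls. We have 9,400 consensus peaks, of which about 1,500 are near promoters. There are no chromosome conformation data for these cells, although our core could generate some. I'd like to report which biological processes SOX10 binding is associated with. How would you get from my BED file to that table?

Combine known enhancer targets with a nearest-gene default, so that every peak counts. Proximity alone misses enhancers that reach past neighboring genes, while links alone leave out too much real binding to improve on it.

1. Allocate peaks within 5 kb of a start site to the nearest gene.
2. Gather public DNase sites and CAGE enhancers from many cell types, and subtract promoter windows. Do not stretch them to 1 kb, which harms much more often than it helps.
3. Accept every target supported by direct ChIA-PET contact, CAGE correlation or DNase correlation, even if an enhancer has several.
4. Allocate all leftover peaks to the nearest start site. The improvement depends on this step, so verify that all 9,400 have a gene.
5. Run Poly-Enrich with this map to correct for assigned sequence length, using FDR < 0.05.

You can skip new looping experiments, as pooled links generally serve well for enrichment. Expect a modest gain with promoter peaks included, and seek stricter melanocyte evidence before claiming any single enhancer's target.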